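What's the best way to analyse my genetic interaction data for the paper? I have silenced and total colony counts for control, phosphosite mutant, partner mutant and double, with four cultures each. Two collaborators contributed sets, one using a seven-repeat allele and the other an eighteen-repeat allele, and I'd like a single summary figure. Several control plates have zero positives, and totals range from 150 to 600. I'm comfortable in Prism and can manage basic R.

Analyse the two sets separately, and base the pathway conclusion on the native length (eighteen if this is pombe Spt5). A shortened array is a third mutation that can turn epistasis into strong synergy even when the controls and single mutants look alike, so pooling could mislead.

I'd fit a binomial-type regression to the counts in R and draw the figure in Prism. That handles unequal totals and occasional zeros without pseudocounts. Use one row per culture, summing any plates from the same culture, because cultures are your replicates.

Code each mutation as 0 or 1 and fit each collaborator's set with glm(cbind(silenced, total - silenced) ~ phospho * partner, family = quasibinomial, data = d). The quasibinomial allows for extra variation between cultures. If all four control cultures in a set are zero, the estimate becomes unstable, so use a bias-reduced binomial fit with brglm2 and expect wide intervals.

The interaction term tests multiplication of odds, which is the wrong expectation here. With negligible background and single-mutant frequencies a and b, independence predicts a + b - ab, and epistasis about max(a, b). Compare the double with both, using regrid() in emmeans for contrasts on the proportion scale. At low frequencies, your intervals may not separate them.

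Synergy only at seven repeats suggests that length buffers the combined defect. Repeat length is confounded with collaborator, though, so run all eight genotypes in one lab before attributing any difference to length.

For the figure, show the seven-repeat and eighteen-repeat sets side by side, with percent silenced for every culture and model estimates with 95% intervals from emmeans. A linear axis keeps the zeros visible. Mark both expected double-mutant values with dashed lines, so readers can see the interaction directly.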